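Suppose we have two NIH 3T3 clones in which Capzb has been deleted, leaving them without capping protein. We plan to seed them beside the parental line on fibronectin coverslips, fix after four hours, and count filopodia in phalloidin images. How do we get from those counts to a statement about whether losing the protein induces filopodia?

Every filopodia count arises from a cell of a given genotype responding to a given surface. Write the mean count as N(genotype, surface). What the experiment measures is then:

Excess(surface) = N(knockout, surface) − N(parental, surface)

A single coating could speak for all surfaces only if this excess stayed much the same across them. In NIH 3T3 cells it does not. On fibronectin, the knockouts fill with stress fibers and build more and larger focal adhesions, and their filopodia phenotype is hidden. On bare glass or poly-L-lysine, they make numerous filopodia. Thus an Excess(fibronectin) near zero does not imply an Excess(glass) near zero, however many cells we count.

It follows that we must measure both. Seed each clone and the parental line on bare glass as well as on fibronectin (20 µg/mL, one hour). Hold serum and the four-hour plating time constant, so that only the surface varies. Wash and fix gently, since knockouts hold poorly to glass, then stain and count. Calculate the excess separately for each surface, and accept a clear excess on either as induction of filopodia on that surface.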